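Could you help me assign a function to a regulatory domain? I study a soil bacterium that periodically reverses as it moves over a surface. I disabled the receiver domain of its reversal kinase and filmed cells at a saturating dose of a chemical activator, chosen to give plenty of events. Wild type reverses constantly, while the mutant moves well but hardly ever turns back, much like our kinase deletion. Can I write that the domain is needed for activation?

Not yet, because losing an inhibitor can give the same picture. With the brake gone, strong stimulation may push the signal beyond the range in which cells can switch.

Start by titrating wild type, the mutant and the deletion from zero through the wild-type plateau, with extra doses around half the plateau dose. Do not force a saturating fit. A lost brake should put the mutant above wild type at low doses, even if it drops below at high ones.

Next comes the deciding experiment. Delete a nonessential amplifier of the pathway from your mutant and repeat the saturating dose, including the amplifier deletion alone. If reversals return, the signal was probably excessive, since weakening an already inadequate signal should rescue nothing.

To exclude toxicity, replace the chemical with a hyperactive receptor and see whether the mutant still stops reversing. Throughout, count only direction changes in which a polarity marker swaps poles.

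Even with rescue, describe over-signaling as a genetic inference, because these tests do not reveal how the switch fails.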